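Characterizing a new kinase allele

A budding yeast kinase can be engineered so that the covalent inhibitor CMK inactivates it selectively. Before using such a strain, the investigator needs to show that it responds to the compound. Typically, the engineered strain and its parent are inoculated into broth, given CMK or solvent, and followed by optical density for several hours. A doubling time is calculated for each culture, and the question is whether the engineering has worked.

Make this decision on agar. After one dose in broth, kinase activity can start returning within about one cell cycle, so doubling times may mostly describe recovering cells. Plates can block growth for days. The likely, unproven reason is that cells keep making kinase, and agar gives a few cells a large drug reservoir.

Add 10 mM CMK in DMSO at 1:1,000 to cooled, molten YPD agar, giving 10 µM. Pour controls with 0.1% DMSO. Spot threefold dilutions of density-matched engineered and parental cultures on both, diluting to separate colonies. Incubate at 30°C for two to three days.

Compare each strain with its own control. The parent should be unaffected, whereas inhibiting an essential kinase should leave little or no growth. A nonessential target may give only smaller colonies.

For liquid work, blot substrate phosphorylation 15 minutes after adding 20 µM CMK, or try redosing every 20–30 minutes and verify by blot. Evidence covers few kinases and laboratories report mixed results, so compare both formats for your strain.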